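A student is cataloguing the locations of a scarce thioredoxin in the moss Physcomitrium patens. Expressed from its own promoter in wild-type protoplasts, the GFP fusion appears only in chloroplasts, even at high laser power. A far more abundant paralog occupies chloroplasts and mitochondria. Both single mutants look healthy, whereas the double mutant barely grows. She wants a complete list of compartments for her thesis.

**1. Can she write "chloroplasts only"?**

She cannot yet. While an abundant, redundant paralog is present, a scarce protein can be undetectable in one compartment, even with more sensitive imaging.

**2. What should she do next?**

She should image the same native-promoter fusion in verified paralog-knockout and wild-type protoplasts side by side, with matched settings and a mitochondrial dye. A strong-promoter fusion in wild type provides a second test.

**3. What would support mitochondrial targeting?**

Mitochondrial signal in both tests would, although it leaves the wild-type amount unknown. Signal only after overexpression could be mistargeting.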